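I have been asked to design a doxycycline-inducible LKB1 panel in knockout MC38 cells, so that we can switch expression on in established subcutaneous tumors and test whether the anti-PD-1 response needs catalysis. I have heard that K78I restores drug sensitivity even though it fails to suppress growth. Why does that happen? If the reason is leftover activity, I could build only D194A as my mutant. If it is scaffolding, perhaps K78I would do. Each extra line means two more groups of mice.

Only part of the explanation is known. K78I reportedly retains about 10% of wild-type activity, and its effect on transcription depends on that activity. Cells carrying it are closer to wild type, while cells carrying inactive D194A are closer to the knockout. The drug response may need less activity than growth suppression does, but nobody has shown this. A less likely possibility is that K78I supports the response through scaffolding that D194A disrupts.

That means I need both mutants. K78I alone could lead me to credit catalysis to scaffolding, and D194A alone would mislead me if the second possibility were true. An inducible promoter changes neither concern.

First, I will build empty-vector, wild-type, K78I and D194A lines in the same backbone and adjust induction to match LKB1 protein levels. All groups will receive doxycycline.

Second, I will blot the induced lines for LKB1 and phospho-SIK, next to a dilution series of wild-type lysate in knockout lysate. If K78I exceeds empty vector, I have confirmed residual activity. If it does not, its activity could be below detection, and D194A stays in. If D194A expresses poorly or raises phospho-SIK, I will fix that before using any mice. Without a usable blot, I will assume that K78I is partly active.

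Third, I will give each line anti-PD-1 or control antibody after induction, scoring growth suppression and drug response as separate outcomes.

Fourth, I will read each outcome only where wild type rescues it. Rescue by both mutants supports kinase independence. Rescue by K78I but not D194A suggests that residual activity suffices, and rescue by neither suggests that more is needed. Before attributing any failure to lost catalysis, I will confirm that the mutant localizes normally and binds STRAD and MO25.

I will build all four lines and budget for the two extra groups.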